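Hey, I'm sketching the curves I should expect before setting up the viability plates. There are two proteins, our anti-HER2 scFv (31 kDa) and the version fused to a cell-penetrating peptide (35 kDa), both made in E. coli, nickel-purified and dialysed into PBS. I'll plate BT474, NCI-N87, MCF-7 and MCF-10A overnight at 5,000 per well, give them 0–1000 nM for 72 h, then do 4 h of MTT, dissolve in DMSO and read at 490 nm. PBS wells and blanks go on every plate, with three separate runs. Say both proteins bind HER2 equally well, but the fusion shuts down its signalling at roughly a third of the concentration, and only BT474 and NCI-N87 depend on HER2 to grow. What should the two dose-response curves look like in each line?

Let's start with the y-axis. MTT reports how much dye the cells reduce to formazan, so we are measuring cell number multiplied by metabolic activity. Reading at 490 nm is off the peak, which costs signal but preserves the proportions. Growth arrest and killing will both lower it.

Now suppose the fusion were no better at silencing HER2. Could we still see a lower curve? Cell-penetrating peptides can damage membranes, but common ones generally need several to tens of micromolar, and we stop at 1 µM. To fake a threefold shift, ours would have to be toxic around the curve's midpoint, probably well below that top dose. That is unlikely, and we would expect MCF-7 and MCF-10A to fall too.

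What else comes along with the proteins? Dialysis removes the imidazole, while some E. coli endotoxin will remain. These epithelial lines respond weakly to it compared with immune cells, so it is unlikely to produce substantial inhibition confined to the two HER2-dependent lines.

So we draw blank-subtracted signal as a percentage of the PBS wells against log concentration. In BT474 and NCI-N87, both curves start at 100% and fall sigmoidally, with the fusion shifted left by about threefold, or half a log unit. If the scFv's midpoint were 300 nM, for illustration, the fusion's would be roughly 100 nM. Molar dosing already handles their different sizes. If both eventually shut signalling down equally, they approach a similar floor, probably well above zero because arrested cells still reduce MTT. That floor can differ between the lines, and the scFv may not reach it by 1000 nM. In MCF-7 and MCF-10A, we draw two overlapping, essentially flat lines near 100%.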